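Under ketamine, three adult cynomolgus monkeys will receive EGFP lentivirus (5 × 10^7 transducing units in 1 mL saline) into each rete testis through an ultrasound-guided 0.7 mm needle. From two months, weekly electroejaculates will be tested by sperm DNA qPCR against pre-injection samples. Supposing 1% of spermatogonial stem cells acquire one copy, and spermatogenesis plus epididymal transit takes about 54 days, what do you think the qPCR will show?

I'll start with the arithmetic. A stem cell with one integrated copy passes it to half its sperm. If marked cells contribute normally, 1% of stem cells gives about 0.5% of sperm, or 0.005 copies per haploid genome. Roughly 100 ng of sperm DNA contains 30,000 genomes, so I get about 150 copies per reaction, comfortably detectable provided the lysis includes a reducing agent to open sperm chromatin.

I wonder next about timing. Two months is only just beyond 54 days, and stem cells do not all begin differentiating at once. The first samples could therefore fall short of the eventual level, while transduced differentiating germ cells could add a temporary contribution. Weekly sampling should resolve both, since only stem cells sustain output over successive cycles.

Could the signal come from something other than sperm? Residual plasmid from the inoculum or shed transduced somatic cells would amplify too, and pre-injection samples would not reveal that. However, two months of fluid flow should clear most free DNA. Somatic cells would have to supply about one vector copy per 200 sperm to rival the expected signal, which seems unlikely in a washed, purified sperm fraction.

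I expect negative pre-injection samples and positive post-injection samples in all three monkeys, appearing at or shortly after two months. The signal should settle over the following weeks at roughly five EGFP copies per thousand sperm genomes and persist, with some fluctuation between ejaculates.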